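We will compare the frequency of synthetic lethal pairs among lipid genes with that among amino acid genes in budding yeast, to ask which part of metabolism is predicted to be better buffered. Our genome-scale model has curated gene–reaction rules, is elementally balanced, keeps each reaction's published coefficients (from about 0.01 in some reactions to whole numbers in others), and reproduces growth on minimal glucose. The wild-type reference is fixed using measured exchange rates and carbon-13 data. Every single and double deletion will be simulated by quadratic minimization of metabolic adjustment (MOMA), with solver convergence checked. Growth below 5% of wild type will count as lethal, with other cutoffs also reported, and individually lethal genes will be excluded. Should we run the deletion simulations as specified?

The comparison requires that predicted lethality reflect the network in the same way for both gene classes. Curated rules address isoenzymes, measured fluxes anchor the reference, convergence checks address numerical failure, and alternative cutoffs expose threshold effects. What remains is the quantity being minimized.

Quadratic MOMA selects the feasible mutant state with the smallest sum of squared flux changes from wild type. The numerical size of a flux, however, depends on how its reaction is written. Multiplying every coefficient in a reaction by 0.01 preserves its chemistry and elemental balance, but requires a flux 100 times larger for the same conversion. The same physical adjustment then costs 10,000 times more. Maximum growth is unaffected by this rescaling, so reproducing growth on glucose cannot reveal the problem.

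The published coefficients span about this range. A small coefficient need not indicate arbitrary scaling, since it may be a true mole fraction in a pooled product, but nothing stated establishes that the reactions share a common basis. Nor can any inconsistency be expected to average out. Fractional coefficients are characteristic of lipid reactions with pooled species, whereas amino acid reactions are generally written per molecule, so the weighting could follow the very division being compared.

That could change the lethal calls. MOMA does not maximize growth, and can sacrifice it when a usable bypass carries a large penalty. Both the single deletions excluded and the pairs scored lethal could therefore depend on notation. Other cutoffs would only reclassify the same distorted solutions. The size of the effect is unmeasured, but it could alter which class appears better buffered.

The simulations should therefore not be run as specified. First express the reactions on a common basis, such as one mole of actual principal substrate or product converted, preserving true composition ratios and stating the biomass weighting explicitly. Transform the reference fluxes and bounds to match, and then run the deletions.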